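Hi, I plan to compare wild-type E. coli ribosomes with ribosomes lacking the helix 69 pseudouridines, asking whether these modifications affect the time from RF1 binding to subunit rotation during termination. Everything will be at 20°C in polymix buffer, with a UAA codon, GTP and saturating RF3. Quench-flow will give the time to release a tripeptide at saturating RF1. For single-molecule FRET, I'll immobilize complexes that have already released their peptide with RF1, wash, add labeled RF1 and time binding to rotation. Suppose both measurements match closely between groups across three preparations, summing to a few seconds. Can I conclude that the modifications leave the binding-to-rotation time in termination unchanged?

Let's draw the interval we want. RF1 binds a ribosome carrying peptidyl-tRNA, the ester bond is hydrolyzed, the peptide leaves, and the subunits rotate with help from RF3. Now we mark which parts each assay sees.

Quench-flow takes us as far as hydrolysis. Saturating RF1 removes the wait for binding, so an affinity difference should not confuse us. Buffer, codon and temperature match across assays, and three preparations guard against an odd batch. However, the quench disrupts the complex, so we count the peptide as released once it is cleaved, whatever the ribosome still has to do.

Our FRET clock starts on a ribosome that has already lost its peptide, shed its first RF1 and sat through a wash. To add the two times, we must assume that rebinding RF1 recreates the state present just after hydrolysis. If the first RF1 or the ribosome has to undergo a slow rearrangement before rotation, that step could finish during our preparation and appear in neither measurement. We could then get identical sums of a few seconds even though one strain takes much longer in real termination.

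Is that gap a plausible place for an effect? A tripeptide should leave readily, so its exit worries us little. But helix 69 contacts RF1 and forms an intersubunit bridge, placing the pseudouridines just where they could affect the passage from catalysis to rotation. Matching hydrolysis rates puts no limit on that passage, and saturating RF3 only shortens the wait for RF3 to arrive.

So we cannot yet conclude that the time is unchanged, because there is a real risk that we have skipped the affected step. We should instead immobilize complexes that still carry the tripeptide, deliver labeled RF1 with RF3 and GTP, and time the first productive binding through to rotation on the same ribosome.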